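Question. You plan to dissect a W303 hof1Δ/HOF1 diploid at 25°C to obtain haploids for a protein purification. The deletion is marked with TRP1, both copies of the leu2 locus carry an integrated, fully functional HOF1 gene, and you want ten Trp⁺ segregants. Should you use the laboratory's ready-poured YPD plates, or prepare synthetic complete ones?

Model answer. The cross resembles one in which a standard plate is a poor choice, since a weakened mutant can tolerate a temperature on one medium and die at it on another. W303 spores lacking Hof1 die on YPD at 25°C, although most grow on synthetic glucose medium. The reason is unknown, but the loss does require a spore with no working copy of the gene.

This diploid produces no such class of spore. Both homologues carry functional HOF1 at leu2, so each spore inherits it, whichever allele it receives at the native locus. The Trp⁺ segregants are complemented from the start.

Use the YPD plates. Dissect about ten tetrads, incubate at 25°C, and replica-plate to score tryptophan prototrophy. Expect four colonies from most tetrads, two of them Trp⁺, and grow the chosen strains in YPD as usual.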